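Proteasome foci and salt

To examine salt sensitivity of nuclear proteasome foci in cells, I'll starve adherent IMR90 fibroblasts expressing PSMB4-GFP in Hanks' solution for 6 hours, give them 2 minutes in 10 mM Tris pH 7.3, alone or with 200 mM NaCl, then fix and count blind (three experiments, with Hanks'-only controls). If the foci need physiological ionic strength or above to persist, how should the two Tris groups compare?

Cells given Tris alone should have far fewer foci, while those given Tris with 200 mM NaCl should retain them at roughly the Hanks'-only level, or somewhat above.

Tris alone is roughly 20 mOsm, against about 290 inside the cell. Water enters within seconds and dilutes the ions in both cytoplasm and nucleus, and dynamic, salt-dependent foci can dissolve well within 2 minutes. Adding 200 mM NaCl brings the solution to roughly 400 mOsm, so those cells shrink modestly and their internal ionic strength stays at or above normal.

Could swelling burst the cells, so that foci vanish through leakage? That would require widespread rupture before fixation. Flat, adherent fibroblasts can gain considerable volume by rounding up and unfolding spare membrane, so most should stay intact for an exposure this brief. An occasional ruptured cell would not account for a loss across the population. Expect mostly diffuse nuclear PSMB4-GFP in Tris alone and distinct puncta with salt.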